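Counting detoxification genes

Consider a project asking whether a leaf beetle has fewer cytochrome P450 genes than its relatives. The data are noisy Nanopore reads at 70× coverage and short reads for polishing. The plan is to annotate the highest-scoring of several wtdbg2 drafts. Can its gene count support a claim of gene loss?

An apparently lost gene may sit in a discarded draft. In one aphid, wtdbg2 runs with ordinary and homopolymer-compressed k-mers can recover different genes and break at different points, even with similar totals. Treat this as a risk for the beetle. Run both, compare BUSCO identifiers, and align the drafts to find unique sequence and joins. Merge complementary drafts with quickmerge, then polish the merge and the best single assembly identically. Count genes in the merge if it remains better, with low duplication and read-supported joins. Otherwise, count them in the single assembly.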